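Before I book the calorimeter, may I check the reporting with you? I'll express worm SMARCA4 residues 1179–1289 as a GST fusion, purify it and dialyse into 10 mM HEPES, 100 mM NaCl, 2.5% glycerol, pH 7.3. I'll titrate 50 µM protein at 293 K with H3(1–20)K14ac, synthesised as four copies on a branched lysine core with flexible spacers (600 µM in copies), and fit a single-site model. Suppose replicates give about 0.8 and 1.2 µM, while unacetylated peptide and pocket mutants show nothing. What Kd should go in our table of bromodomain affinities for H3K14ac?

GST is a dimer, and your peptide carries four copies of the mark. I wouldn't expect the tag's bulk alone to matter much, but it puts two bromodomains on one particle, and a flexible branched ligand can engage both. Once one arm binds, the next is held at a high local concentration, plausibly around millimolar. Bromodomains usually bind single acetyl marks at tens to hundreds of micromolar, so that second contact would be favourable and could tighten apparent binding tenfold or more.

Does expressing the concentration in copies fix it? That corrects the site count, but leaves the benefit of tethering, and a single-site curve may still fit nicely. Your negative controls establish specificity for acetyl-lysine and the pocket, which bivalent binding would also show.

So I wouldn't enter 1 µM as the bromodomain's Kd. It is an apparent value for the GST dimer with tetravalent peptide, and can't be reliably converted. For the table, cleave and remove GST, then titrate linear H3(1–20)K14ac, allowing higher concentrations for probably weaker binding.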